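A DNA aptamer selected against a short peptide can keep staining fixed tissue after blocking with polyclonal antiserum, even though it binds the intended target. Antibodies can mask one aptamer's site on a peptide of only about 15 residues while leaving room for another. In tissue, one aptamer can lose most of its staining while the other looks unchanged, so rejecting every unblocked aptamer can discard a real binder. Keep it while you test its specificity.

An uncovered site allows binding to antibody-captured peptide, and is the likely reason staining persists in tissue. However, when the aptamers stain different compartments, such as nucleus and cytoplasm, the comparison is not like for like. The antibodies might fail to reach or saturate the target in one compartment, or the unblocked aptamer might stain another protein.

If your aptamer escapes blocking, measure whether it binds antibody-captured peptide. Enrichment that requires both peptide and immune antibody means the failed block is no reason to reject it.

1. Capture antibodies from the blocking antiserum on protein A beads, and wash. Prepare pre-immune beads alongside.
2. Incubate half of each preparation with 3 µM peptide for an hour, and half without. Wash three times.
3. Add 1 µM aptamer for an hour. Run a successfully blocked aptamer separately as a negative control, if available.
4. Wash three times, elute with 0.15 M NaOH, and neutralise with equimolar HCl.
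5. Quantify replicates by real-time PCR against a standard curve. Divide copies recovered with peptide by copies recovered without.

A free site can give roughly 20-fold enrichment, though this is not a cutoff, while a blocked aptamer stays near background. Without enrichment, confirm peptide capture and treat specificity as unresolved.

Next, test the tissue signal. Pre-incubate 250 nM aptamer with a 50-fold molar excess of recombinant target, and keep both together during staining. Staining should fall, while that of an unrelated aptamer should not. Confirm binding to endogenous protein by aptamer pull-down from homogenate and an antibody blot, again with the unrelated control. Both methods are workable, but neither excludes additional targets, and soluble protein also sequesters a cross-reactive aptamer. Knockout tissue is the stronger specificity test.

This escape from blocking occurs with a conserved PTEN peptide, rabbit antiserum and fixed mouse cerebellum. Check before relying on the same explanation for other peptides, antisera or tissues. Antiserum blocking remains useful when antibody and aptamer sites overlap, and lost staining still supports target recognition.

By default, keep the unblocked aptamer, run the bead assay, and judge its staining by competition, pull-down and, where available, knockout tissue.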